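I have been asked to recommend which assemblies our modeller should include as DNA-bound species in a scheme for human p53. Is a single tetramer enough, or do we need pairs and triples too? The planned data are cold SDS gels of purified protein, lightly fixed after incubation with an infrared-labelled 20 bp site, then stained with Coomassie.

Stain alone could put the wrong species in our scheme, since fixed p53 forms higher bands without DNA. I need the dye image too. Despite glutaraldehyde's poor reaction with duplexes, short DNA travels with fixed p53 tetramers and their multiples in cold SDS.

I'll ask for about 0.025% glutaraldehyde for 20 minutes at 25°C, unheated samples, a run at 4°C, and an infrared scan before staining. Overlaying the images pairs each apparent size with its retained DNA. I'll recommend the assemblies that carry dye as our DNA-bound candidates.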